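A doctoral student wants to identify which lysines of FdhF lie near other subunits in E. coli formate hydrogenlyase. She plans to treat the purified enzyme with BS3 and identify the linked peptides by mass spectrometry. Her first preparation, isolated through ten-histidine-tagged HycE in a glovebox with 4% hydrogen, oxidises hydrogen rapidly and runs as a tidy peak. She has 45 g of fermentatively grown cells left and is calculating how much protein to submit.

Begin with what produces a linked peptide. If N complexes are present, a fraction f carry FdhF, and a given lysine pair reacts with probability p, then

FdhF crosslinks = N × f × p.

Hydrogen oxidation has a different origin. If a fraction a have working hydrogenase machinery with turnover rate k, then

hydrogen uptake = N × a × k.

The second expression contains no f, so her excellent activity says nothing about FdhF. Purification under hydrogen keeps a high but drives f almost to zero, and submitting more protein scarcely helps. Air lowers uptake about 20-fold but leaves f at a useful, partial value. **She should therefore purify and crosslink in air.**

The remaining steps secure N and p.

1. Break 15 g of cells in 20 mM HEPES pH 7.5, 200 mM NaCl and 1 mM DTT. HEPES replaces the usual Tris, which would consume BS3.
2. Remove debris at 4,000g for 15 minutes, and sediment membranes at 100,000g for an hour.
3. Solubilise for an hour in 0.5% LMNG, and use 0.005% thereafter.
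4. Load and wash a nickel column at 50 mM imidazole, collecting the complex at roughly 70–300 mM.
5. Run imidazole-free gel filtration. Choose the first main species, since the second has shed HycC and HycD.
6. Confirm that FdhF survived in HEPES by finding its co-eluting 80 kDa band and identifying it by mass spectrometry. Pool those fractions and measure the yield before using more cells.
7. Add BS3, still in air, and search for links to HycB and HycF.

These links describe air-exposed enzyme, so any near the damaged [NiFe] site or the membrane junction deserve caution. Reduction of HycF by hydrogen might explain the fall in f, but the mechanism is unproven and the evidence limited. She can check the effect by comparing FdhF relative to HycE in her two preparations.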